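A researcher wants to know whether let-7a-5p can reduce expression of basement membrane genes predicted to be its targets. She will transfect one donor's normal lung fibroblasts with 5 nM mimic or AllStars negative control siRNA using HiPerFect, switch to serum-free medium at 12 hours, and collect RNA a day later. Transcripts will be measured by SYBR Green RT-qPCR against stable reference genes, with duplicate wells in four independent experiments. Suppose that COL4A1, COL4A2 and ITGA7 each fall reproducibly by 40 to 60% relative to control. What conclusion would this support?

I want to know what else in these wells could halve three transcripts. HiPerFect can stress membranes and alter gene expression, while serum withdrawal changes growth signalling and matrix production. The plastic is a stiff surface that also encourages matrix synthesis. However, both groups experience the same lipid, surface and medium change, so these set the conditions of the result without readily creating the difference.

The duplex itself deserves more thought. Could it depress matrix genes generally, by triggering innate sensing or competing with endogenous microRNAs for Argonaute? At 5 nM, against a control duplex that shares much of that burden, I doubt it. Toxicity would have to be specific to the mimic and halve these messages while sparing the reference genes. AllStars could have effects of its own, but it would need to raise all three roughly twofold to produce this pattern, which is also unlikely. Extraction and SYBR Green detection are common to both groups and offer no obvious selective bias.

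A broader biological response is more plausible, since let-7 can affect TGF-beta signalling and proliferation, and 36 hours allows secondary changes. COL4A1 and COL4A2 also share a bidirectional promoter, so I wouldn't count them as fully independent confirmations. Yet an indirect route would still be a reduction caused by let-7a-5p, which is what she asked about. The size of the fall is also ordinary for microRNA repression.

I would conclude that raising let-7a-5p reduces COL4A1, COL4A2 and ITGA7 messenger RNA by about half in this donor's fibroblasts under these conditions, consistent with the target predictions. It doesn't yet establish direct binding, selectivity among matrix genes, lower protein, or regulation by endogenous let-7. If she wants to claim direct targeting, wild-type and site-mutated 3′ UTR reporters would be the next step.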